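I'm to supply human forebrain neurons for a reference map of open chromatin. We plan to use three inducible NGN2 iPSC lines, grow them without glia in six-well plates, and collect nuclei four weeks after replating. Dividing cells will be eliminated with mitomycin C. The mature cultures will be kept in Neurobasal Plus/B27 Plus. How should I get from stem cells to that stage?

Overgrowth by progenitors would muddy a bulk map, but the mitomycin takes care of that.

Less obviously, I have to choose when a maintenance medium first meets cells that are still deciding what to be. At that age, an ingredient included for survival can also act as a positional signal, and the cells look healthy either way.

My undecided cells are the newly induced neurons. Immediate Plus is known to move them posterior, raising HOXA1 and lowering TBR1 even after forebrain patterning. Retinoids are suspected, though unproven. I could end up labelling the regulatory regions of more posterior neurons as forebrain.

So Plus has to wait a week. I'll pattern for six days with 500 nM LDN193189, 1 µM PD0325901 and 1 µM IWP2, and only afterwards give two days of doxycycline. I'll replate in standard Neurobasal with B27 without vitamin A and switch on day seven. At two weeks, I'll look for low HOXA1 and roughly 80% staining for FOXG1 and for TBR1 before committing to libraries.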